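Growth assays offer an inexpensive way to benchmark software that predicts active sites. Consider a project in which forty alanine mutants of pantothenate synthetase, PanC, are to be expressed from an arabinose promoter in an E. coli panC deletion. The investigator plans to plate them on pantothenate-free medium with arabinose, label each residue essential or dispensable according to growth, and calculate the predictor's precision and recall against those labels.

A benchmark built from these plates alone could count a correct prediction as a false positive. The biotin synthesis esterase BioV shows how. Its catalytic Ser-to-Ala mutant complements E. coli ΔbioH under induction and fails without it, while the wild type complements in both conditions. An induced plate thus labels the nucleophile itself dispensable. The effect does not extend to BioV's catalytic aspartate and histidine mutants, which fail even when induced, so its relevance to any PanC residue has to be checked.

Streak all mutants, the wild type and the empty vector on pantothenate-free glycerol medium, both with and without arabinose. Add a pantothenate-supplemented plate to establish viability. Examine the wild type first, because the uninduced plate is informative only if the wild type grows there. Then record each mutant as growing in both conditions, only with inducer, or in neither.

With that control satisfied, calculate precision and recall from the uninduced labels, count inducer-dependent mutants as defective, and keep their residues among the possible catalytic sites.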